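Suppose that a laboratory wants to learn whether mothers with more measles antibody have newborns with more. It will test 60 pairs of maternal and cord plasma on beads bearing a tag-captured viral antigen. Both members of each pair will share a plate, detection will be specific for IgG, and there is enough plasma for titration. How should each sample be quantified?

Maternal IgM, which does not cross the placenta, might seem a complication, but the IgG-specific detection excludes it.

The harder matter is that curves from many individuals must be put on one scale. An index based on half of each curve's maximum gives every curve a private scale, and so conceals differences in magnitude.

Scored by EC50, a low-plateau pair could therefore equal or outrank a high-plateau pair. The analysis might then distort the very relationship being sought.

Bead assays can give plasma plateaus that differ by orders of magnitude, and this height can reflect antibody level better than EC50 does. The reason is unknown and the evidence narrow, so the laboratory should first overlay raw curves from eight fourfold dilutions, starting at 1/25. If heights differ widely, it should subtract the signal of antigen-free beads included in each well, and calculate the area under every curve across the same log-dilution interval. After checking a subset against an independent quantitative assay, it can correlate maternal and cord ranks.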